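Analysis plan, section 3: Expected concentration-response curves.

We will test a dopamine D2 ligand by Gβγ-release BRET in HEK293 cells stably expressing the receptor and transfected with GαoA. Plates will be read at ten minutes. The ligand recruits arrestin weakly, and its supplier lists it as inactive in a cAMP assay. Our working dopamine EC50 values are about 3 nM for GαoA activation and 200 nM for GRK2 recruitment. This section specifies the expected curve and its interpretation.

Dopamine's roughly seventyfold greater potency at GαoA signals strong amplification, which lets even weak agonists saturate the sensor. We therefore predict a plateau of 95-100% of dopamine, despite the cAMP listing, and will fit the maximum freely. Efficacy will be judged from Gαi1 activation or arrestin recruitment. Bias will be claimed only if the operational-model transduction coefficient, log(τ/KA), minus dopamine's, differs significantly between pathways. Because findings vary among laboratories, the analyst must check aripiprazole alongside. If it matches dopamine's maximum, GαoA plateaus cannot rank efficacy.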